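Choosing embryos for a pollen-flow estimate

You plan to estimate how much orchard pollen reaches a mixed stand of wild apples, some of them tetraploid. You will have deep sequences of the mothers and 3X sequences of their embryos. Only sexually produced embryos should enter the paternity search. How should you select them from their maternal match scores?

Check each mother against herself first. Some tetraploid apples give enough genotyping error at low coverage that a single cutoff would send you seeking fathers for clones, even while neighbouring tetraploids behave normally.

Sequence two 3X preparations of her DNA with her embryos, and compare their match to her deep library with the other mothers' results. If they agree, use the stand-wide cutoff. If one is low, repeat it. If both are low, verify identity, mapping and calling, then set a separate baseline for any remaining gap. That baseline's accuracy is unproven, so hold her family out of the estimate until cytometry or deeper genotyping supports it.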